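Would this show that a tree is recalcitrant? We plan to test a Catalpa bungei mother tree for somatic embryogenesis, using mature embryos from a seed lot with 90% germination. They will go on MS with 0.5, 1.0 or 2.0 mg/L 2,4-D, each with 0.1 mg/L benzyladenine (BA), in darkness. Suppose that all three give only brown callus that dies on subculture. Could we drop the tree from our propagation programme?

Best answer. Most people would first suspect dead seed, but 90% germination rules that out.

What concerns me is that your three treatments are all versions of one customary recipe. When a series varies a dose but keeps the same basic formulation, uniform failure may mean only that the formulation is unsuitable. It cannot tell you what the material would do on something else.

Your constant is 2,4-D with very little cytokinin. Across this range, mature C. bungei embryos give brown callus that dies, even in material that can become embryogenic by another route. Whether the auxin, the shortage of cytokinin or both are responsible is unknown. You could therefore discard a perfectly usable tree.

Test it on full-strength MS with 1.5 mg/L BA, 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, in darkness at 25°C. Expect green callus on a little over half of the explants. That estimate rests on one genotype, so include 1.0 and 2.0 mg/L BA, and favour less browning where green rates are similar.

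Keep the green, compact callus, because the embryogenic tissue comes from it later. Move it to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days. Then put the yellow-green pieces on MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and judge the tree only after about 20 days there.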